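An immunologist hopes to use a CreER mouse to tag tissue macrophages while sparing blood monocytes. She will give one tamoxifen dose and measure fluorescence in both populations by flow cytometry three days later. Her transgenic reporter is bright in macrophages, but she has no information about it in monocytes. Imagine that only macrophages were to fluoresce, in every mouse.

Question 1: Would that establish that monocytes are spared?

No. A reporter can hide captured cells, as happens with olfactory mitral neurons, and the same is conceivable in blood.

Question 2: Would more mice settle it?

No. If the transgene were silenced in monocytes, for example, they would stay dark in each additional mouse despite recombining.

Question 3: What should she do?

She should test the reporter with a driver known to recombine in monocytes. Unless they fluoresce clearly, she should withhold the claim and repeat her original driver, dose and timing with a reporter that displays them.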